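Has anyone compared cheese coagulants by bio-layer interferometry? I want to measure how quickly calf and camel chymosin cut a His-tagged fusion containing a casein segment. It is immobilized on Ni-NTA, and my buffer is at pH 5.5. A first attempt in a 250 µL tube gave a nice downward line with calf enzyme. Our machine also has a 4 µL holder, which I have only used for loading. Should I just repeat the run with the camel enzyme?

Redo both using that little holder. Part of your nice line is probably intact fusion leaving the sensor, since His tags hold poorly at pH 5.5. In a tube, expect a percent or two to vanish every minute without any chymosin. Within 4 µL the net loss all but disappears, while cut, untagged fragments still come off.

Load each sensor to the same saturated level and rinse for a minute in the tube, ignoring the sag. Follow with half a minute in a clean buffer drop. You should see a jump and then a horizontal trace. Only then substitute a drop of chymosin diluted in that buffer. Your rate is the negative slope over approximately 2 to 10 seconds, minus any rate from an enzyme-free drop. Compare the enzymes where rate scales with concentration.

Recapture by nickel is the likely reason this works, though it is unproven and few conditions have been tried. See whether buffer and pepstatin-inhibited chymosin stay flat for you, and keep drops below five minutes so they do not dry appreciably.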